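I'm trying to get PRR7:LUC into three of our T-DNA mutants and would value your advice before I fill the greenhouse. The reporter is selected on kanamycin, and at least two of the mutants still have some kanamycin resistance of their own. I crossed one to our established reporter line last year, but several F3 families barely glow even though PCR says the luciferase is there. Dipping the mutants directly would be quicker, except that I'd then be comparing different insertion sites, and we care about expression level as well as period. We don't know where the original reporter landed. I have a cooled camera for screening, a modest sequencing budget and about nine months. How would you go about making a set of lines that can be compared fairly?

I'd cross all three to the same reporter line and compare homozygous mutants with wild-type siblings. Nine months just allows F3s, so start now.

Skip kanamycin. Screen F2s by camera, genotype the mutations, and keep several families each. Meanwhile, locate the reporter by TAIL-PCR or long-read sequencing to check linkage and design a zygosity assay.

Your dim families probably reflect silencing triggered by sequences shared between the T-DNAs, though luciferase PCR also can't distinguish homozygotes from segregating families. Measure LUC and native PRR7 transcripts across a day: low LUC with normal PRR7 in reporter homozygotes suggests silencing, while both being low suggests real biology.

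As insurance, dip mutants and wild type now with a hygromycin-selectable reporter, ideally without 35S sequences. Comparing ten or more independent lines each averages out position effects.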